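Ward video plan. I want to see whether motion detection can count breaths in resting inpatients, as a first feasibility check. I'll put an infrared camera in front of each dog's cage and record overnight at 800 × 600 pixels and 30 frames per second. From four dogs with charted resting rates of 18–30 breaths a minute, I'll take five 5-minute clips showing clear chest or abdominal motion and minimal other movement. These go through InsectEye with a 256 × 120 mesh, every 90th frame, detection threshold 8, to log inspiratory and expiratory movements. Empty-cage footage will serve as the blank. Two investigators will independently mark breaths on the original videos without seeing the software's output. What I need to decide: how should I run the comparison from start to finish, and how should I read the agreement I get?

Motion detection designed for insect activity relies on displacement persisting: an animal that has walked somewhere is still displaced several seconds later. A chest wall returns to its starting position with every breath, so widely spaced frames can look identical despite continuous breathing.

Every 90th frame at 30 frames per second gives one image every three seconds, or 20 a minute. Resolving a cycle requires more than two samples, so only rates below 10 breaths a minute are recoverable. Rates of 18, 20, 24 and 30 would alias to about 2, 0, 4 and 10 cycles a minute. The dogs make 36–60 inspiratory and expiratory movements a minute, while the software can flag at most 20 intervals. Neither mesh nor threshold can restore the missing information, and a clean empty-cage blank would not reveal the problem.

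A denser setting, such as every 15th frame, might also seem sparse, but it gives roughly four to seven samples per breath. That should suffice for counting at these rates, although brief inspirations are better resolved with every 10th frame. Much closer frames could make the displacement too small to cross the threshold.

As planned, the comparison will show severe undercounting and poor agreement, which would say nothing about feasibility. The recordings should instead be analysed at every 10th to 15th frame. Tune the threshold on separate dog clips and the blank, define how consecutive detections merge into movements and how two movements make one breath, then freeze those settings. Check the investigators against each other first, and compare the software with their consensus using matched, missed and extra breaths, plus rate differences for each dog. Agreement within a preset margin, such as two breaths a minute, with good event matching would support feasibility in selected quiet clips, leaving whole-night performance still to be tested.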